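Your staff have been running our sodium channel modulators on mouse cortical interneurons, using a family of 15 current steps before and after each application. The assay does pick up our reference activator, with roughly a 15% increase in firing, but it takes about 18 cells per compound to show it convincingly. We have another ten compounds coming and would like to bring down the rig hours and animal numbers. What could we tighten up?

The simplest saving is likely to come from replacing most of the 15 steps with repeats of the informative ones. Steps below rheobase or near saturation usually add little, and a single sweep is a noisy estimate when the effect is only a few spikes. We would use the existing reference data to find where the response is largest relative to its scatter, then fix that as the primary endpoint.

For each new cell, we would run one full family, choose two or three currents in that range relative to its rheobase, and cycle through them every 20 seconds during baseline and application. Averaging five to ten repeats reduces noise, while the time course helps separate drug onset from drift. A final full family would catch depolarization block. Cell numbers scale roughly with variance, so cutting the standard deviation of the paired change by 30% would take you from 18 cells to about ten.

That gain depends on where the noise lies. If changes in vehicle scatter as much as those with the reference, recording variability dominates. Alongside repeats, it then helps to require five minutes of stable baseline, hold at −70 mV, block fast synaptic transmission and control temperature and bridge balance. If the reference scatters much more, cells probably differ in sensitivity, and restricting recordings to fast-spiking interneurons, ideally with a parvalbumin reporter, will help more.

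Long steps can also understate an activator's effect, so we would pilot synaptic drive near threshold, where a few millivolts turn failures into spikes. Hold near −60 mV without blockers, stimulate afferents so that ten shocks at 1 Hz evoke about five spikes, and measure spike probability in drug at the same intensity. This suits CA1 oriens interneurons, but may not carry over to your cortical cells, so check it against vehicle.

We would also stop taking every compound to significance. Test six cells each across at least three mice, drop those below a preset cutoff, such as 5% over vehicle for step firing, and confirm the best three in fresh cells. With twelve per confirmation, that is 96 cells instead of 180, plus shared controls, at some risk of missing a modest activator. Testing several compounds per mouse, one per slice, makes full use of each animal.

Try both protocols on six to eight reference cells first, and keep the one with the larger effect relative to its scatter. If neither is tighter, test spike failures during high-frequency pulse trains, which may give a larger effect.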